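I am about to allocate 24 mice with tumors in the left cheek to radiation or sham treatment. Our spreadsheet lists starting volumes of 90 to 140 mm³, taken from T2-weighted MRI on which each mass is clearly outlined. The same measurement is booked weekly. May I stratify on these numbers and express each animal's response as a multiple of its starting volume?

Stratifying cheek tumors near 100 mm³ and dividing by that baseline goes wrong when the numbers come from calipers, which include normal muscle and can give that reading with almost no tumor present. Your volumes come from images showing the mass itself, so that inflation is absent.

Go ahead as planned. Rank the mice by MRI volume, randomize within consecutive pairs, and divide each later MRI volume by that animal's baseline. Keep the scan settings and outlining rules constant, and conceal treatment from whoever draws the outlines.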